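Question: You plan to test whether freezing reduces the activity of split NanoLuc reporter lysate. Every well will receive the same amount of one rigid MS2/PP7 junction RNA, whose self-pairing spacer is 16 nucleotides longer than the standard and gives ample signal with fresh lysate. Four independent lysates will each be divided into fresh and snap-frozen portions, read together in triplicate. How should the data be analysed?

Model answer: Day-to-day instrument drift is no concern, because matched portions are read together. The lengthened spacer might seem to be one, since extending a helix rotates the partners on it. At two nucleotides per pair, about 8 extra can silence such a tag despite flexible linkers, and about 18 give partial recovery, probably through a half and a full turn.

To distort a comparison, though, geometry must differ between the groups or leave too little light to measure. This tag may well be below its best, but it is bright enough and identical throughout. Average the triplicates, calculate the frozen-to-fresh ratio for each lysate, and report the mean log ratio with its confidence interval, using four independent replicates.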